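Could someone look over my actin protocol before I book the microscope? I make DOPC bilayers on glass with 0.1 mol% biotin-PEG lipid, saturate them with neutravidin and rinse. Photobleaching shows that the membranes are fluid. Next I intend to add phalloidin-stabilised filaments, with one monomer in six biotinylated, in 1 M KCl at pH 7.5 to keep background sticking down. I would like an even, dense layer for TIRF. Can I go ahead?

Yes, go ahead as planned. High salt causes trouble when the linker is avidin, whose strong positive charge pulls negatively charged filaments close enough for biotin to bind. Screening that pull can leave very little actin on the surface. You are using neutravidin, which has a pI of about 6.3 and does not rely on that attraction. It captures filaments at 1 M KCl in about ten minutes, so your buffer can stay as it is.

Pipette with a cut tip to give roughly 10–100 nM actin in the chamber. Leave each addition for ten minutes and stop when density no longer rises, usually after two to five additions. Flush with five to ten chamber volumes of the same buffer.

Look for motionless lines in TIRF, and use widefield to see whether any dots are filaments tethered at one point. Include the ordinary control with biotin-blocked linker, since coverage alone cannot show specificity, and confirm that the layer stays put in whichever buffer you use for imaging.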